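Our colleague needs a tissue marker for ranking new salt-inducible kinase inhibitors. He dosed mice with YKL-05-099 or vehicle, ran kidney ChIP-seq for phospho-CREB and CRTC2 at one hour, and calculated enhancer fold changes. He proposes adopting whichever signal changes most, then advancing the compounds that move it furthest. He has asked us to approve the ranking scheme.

This ranking could reward compounds for raising parathyroid hormone (PTH) and discard good inhibitors that leave it alone. YKL-05-099 can increase circulating PTH, which drives CREB phosphorylation, so its largest signal may be secondhand. SK-124, which can recruit CRTC2 without increasing PTH or phospho-CREB, could be scored inactive.

Before choosing a marker, he should do the following.

1. Profile serum PTH and the opposing hormone FGF23 between half an hour and a day after dosing. Reports of an early PTH rise are inconsistent, so he should cover hours one through three himself.
2. Repeat the ChIP with a structurally unrelated inhibitor that leaves PTH flat, confirming target engagement through CRTC2. Include matched vehicles and injected PTH, harvesting the latter near 30 minutes.
3. Divide treated by vehicle normalized density at each enhancer, checking raw counts for tiny denominators.
4. Choose a signal that both inhibitors produce, and verify that it survives PTH receptor blockade.

CRTC2 is the likelier choice. Because PTH also recruits it, each new compound still needs a hormone profile.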